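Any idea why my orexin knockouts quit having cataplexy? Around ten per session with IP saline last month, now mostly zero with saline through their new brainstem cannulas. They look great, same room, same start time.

Most likely it is the new procedure. Cannulation plus vehicle infusion, at least in the pons, can nearly abolish cataplexy in mice that look perfectly well, whereas IP saline leaves it near baseline. The reason is unsettled, but my best bet is stress from restraint and injector insertion. Next come incomplete recovery from surgery, an effect of the fluid itself, and cannula damage to the pontine or medullary atonia circuits.

To separate these, record one night undisturbed, one with a mock infusion, and one with saline, scoring hour by hour.

- If cataplexy is normal undisturbed but disappears with the mock, it is handling, especially if events return late in the session. Habituate daily for a week, then infuse through long tubing while they move freely.
- If it is absent even undisturbed and surgery was under two or three weeks ago, give them another week or two. Also restore any wheel or enrichment removed after surgery.
- If only saline suppresses it, switch to fresh aCSF and reduce delivery to 50 to 100 nL over two minutes or more.
- If it is still absent undisturbed at four weeks, check the tracks histologically in one or two mice. Damage would call for thinner guides ending about 1 mm above the target.

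Chocolate makes a useful positive control, since a burst of cataplexy shows the circuit still works. If you use it to raise your baseline, give it in every condition.

These fixes may not restore counts, so remeasure the vehicle rate before testing drugs. Near zero, you can still detect a large increase but hardly any suppression.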